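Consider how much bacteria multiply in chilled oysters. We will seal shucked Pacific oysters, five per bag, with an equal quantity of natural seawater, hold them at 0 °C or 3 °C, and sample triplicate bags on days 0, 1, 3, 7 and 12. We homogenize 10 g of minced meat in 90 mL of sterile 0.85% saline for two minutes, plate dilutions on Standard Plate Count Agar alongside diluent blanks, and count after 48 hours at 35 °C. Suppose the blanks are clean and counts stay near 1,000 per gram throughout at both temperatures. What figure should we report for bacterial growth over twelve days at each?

Your storage and plating conditions select for different organisms. Bacteria that multiply in oysters at 0 to 3 °C are cold-adapted marine types, such as Pseudoalteromonas, Psychrobacter and Photobacterium. Many cannot form colonies at 35 °C, and many need more salt than Standard Plate Count Agar supplies. Your plates favor mesophiles, which can survive chilling without dividing and so give a steady count. Clean blanks do not test for this.

The missed growth could be large. With rough doubling times of 36 hours at 0 °C and 24 hours at 3 °C, twelve days allows 8 and 12 doublings. An initial 1,000 cold-adapted cells per gram would reach about 250,000 and 4 million while your plates still showed 1,000. Oyster tissue has ample nutrients for this, and falling oxygen would mainly change which organisms grow.

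You therefore cannot give a figure for overall growth at either temperature. Report only that the 35 °C aerobic plate count stayed near 3 log CFU/g. Substantial growth probably occurred, more at 3 °C. To measure it, use chilled diluent, spread onto marine agar, and incubate at about 15 °C for seven days, sampling the surrounding seawater too.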